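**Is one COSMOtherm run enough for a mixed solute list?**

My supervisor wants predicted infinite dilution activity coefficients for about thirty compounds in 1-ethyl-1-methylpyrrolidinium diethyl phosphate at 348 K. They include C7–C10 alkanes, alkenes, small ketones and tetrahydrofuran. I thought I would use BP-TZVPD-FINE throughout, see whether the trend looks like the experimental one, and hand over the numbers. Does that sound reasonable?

A matching trend won't tell you that the numbers are good. All three levels rank varied solutes well in this liquid, even while FINE is high by a factor of ten or so for your alkanes and around five for alkenes.

If you want a single starting level, take BP-SVP-AM1. It is the closest for hydrocarbons, albeit low, and its overall error on a mixed list is about twofold against FINE's threefold. FINE remains the better pick for your ketones and tetrahydrofuran.

Different labs have reached different results, though, so run a small benchmark. Pull measured values for two or three compounds per family, and calculate them with BP-SVP-AM1, BP-TZVP and FINE. Regenerate the ions and solutes for each level, since merely swapping parameter files won't do. If you model separate ions, make sure the output gets halved exactly once to reach the ion-pair basis.

Take ln(predicted/measured), square it, average within each family and take the square root. Avoid percentage error, which rewards guessing low. Give your supervisor each family's values from its lowest-scoring level, staying with FINE where they tie.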